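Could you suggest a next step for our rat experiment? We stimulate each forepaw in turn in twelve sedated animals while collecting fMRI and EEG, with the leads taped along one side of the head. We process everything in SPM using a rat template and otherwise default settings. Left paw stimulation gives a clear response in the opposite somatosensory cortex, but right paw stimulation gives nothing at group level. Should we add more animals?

Check coverage first. The leads may have darkened that cortex enough for SPM to exclude it, and extra rats cannot help, because the group analysis uses only voxels retained in every animal.

Display all masks over the template and compare any holes with each mean image and the lead route. Where dim tissue still has signal, average the normalised, smoothed mean images, divide that average by each rat's own mean (skipping near-zero values), and multiply its smoothed volumes by the result. Refit both levels. This remedy rests on limited human evidence, so verify that the new masks include the forepaw area.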